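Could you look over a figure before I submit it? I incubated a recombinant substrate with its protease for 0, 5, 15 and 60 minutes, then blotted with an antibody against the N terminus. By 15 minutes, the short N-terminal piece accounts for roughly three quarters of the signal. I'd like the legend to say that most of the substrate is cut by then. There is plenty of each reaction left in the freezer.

Run those leftovers on a Coomassie gel first. Your antibody could detect the short piece far better, or worse, than its parent, although both carry the epitope. Evidence for such bias is narrow, so let the stain decide.

Confirm band identities by mass spectrometry. Within the stain's linear range, divide each intensity by sequence-calculated mass to get approximate relative moles. For a single cut with a stable product, percent cleaved is 100 × N-terminal piece/(N-terminal piece + intact). If that disagrees with the blot, base your legend on the stain.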